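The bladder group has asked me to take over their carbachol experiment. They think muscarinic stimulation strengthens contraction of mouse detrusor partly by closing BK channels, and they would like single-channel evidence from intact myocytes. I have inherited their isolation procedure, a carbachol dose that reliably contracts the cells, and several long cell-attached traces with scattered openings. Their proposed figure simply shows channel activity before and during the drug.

What else will carbachol do to these channels? It mobilizes calcium, which opens them, so the proposed figure could show no change or an increase even if inhibition is real. I need to take that calcium change out of the comparison. Stripping calcium away would leave even fewer openings and might shut off the signaling I am looking for. Holding it high addresses both concerns.

I'll seal in saline with 1.8 mM CaCl2, record baseline, and wash in 1 µM ionomycin. After several minutes of stable activity, I'll switch to carbachol plus ionomycin. For each period, NPo is Σ(j × t_j)/T, where j channels are open for time t_j out of a total T. Dividing the carbachol value by the ionomycin plateau value and subtracting from one gives the fraction inhibited.

I'm borrowing this from limited work on vascular cells, so I must check by imaging that carbachol cannot lift calcium further in detrusor. I also want time-matched vehicle patches, carbachol-only patches, and amplitude measurements to catch membrane potential changes. The legend should say that calcium was artificially elevated.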